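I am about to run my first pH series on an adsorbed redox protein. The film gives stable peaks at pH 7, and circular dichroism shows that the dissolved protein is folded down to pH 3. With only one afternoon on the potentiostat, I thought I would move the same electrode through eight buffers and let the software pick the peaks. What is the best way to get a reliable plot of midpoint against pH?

A quick plot could pass off the remnants of an inactivated film as your protein's acid potentials. Your spectra describe dissolved molecules. Adsorbed ones can fail at the same pH and stay inactive after neutralisation. Distortion by the surface is the probable reason, although the evidence is limited and not all proteins suffer it.

Use the afternoon for fewer, verified points.

1. Record the indispensable data at pH 7.
2. Lower the pH gradually, preparing another film for every value and ending each run at 7.
3. Calculate recovery as the closing peak area over the opening one, after subtracting baselines.
4. Put a control through matching transfers using only pH 7 buffer. Stop descending when recovery is clearly worse than the control's.

Never fit a collapsed wave or carry on with an unrecovered film. To investigate a loss later, add visible absorption to your solution checks, and see whether a dialysis membrane or salt prevents it. Report the range you establish as belonging to this protein on this particular surface.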